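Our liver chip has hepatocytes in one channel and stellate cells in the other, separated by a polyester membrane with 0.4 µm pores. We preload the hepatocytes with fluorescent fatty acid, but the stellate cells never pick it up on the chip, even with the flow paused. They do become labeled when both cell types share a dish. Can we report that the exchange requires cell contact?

Not yet. Like a culture insert, your chip's membrane may block large vesicles or shed lipid droplets. Alongside the chip, test unfiltered medium conditioned for 24 hours by labeled, washed hepatocytes. Remove cells at 300 × g for five minutes, keeping floating lipid, and verify their absence. Put it straight onto stellate cells and image after 6 and 24 hours. Labeling beyond a last-wash control means contact is dispensable. Size exclusion is only a tentative explanation, so check whether 0.4 µm filtration of that medium removes the activity.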